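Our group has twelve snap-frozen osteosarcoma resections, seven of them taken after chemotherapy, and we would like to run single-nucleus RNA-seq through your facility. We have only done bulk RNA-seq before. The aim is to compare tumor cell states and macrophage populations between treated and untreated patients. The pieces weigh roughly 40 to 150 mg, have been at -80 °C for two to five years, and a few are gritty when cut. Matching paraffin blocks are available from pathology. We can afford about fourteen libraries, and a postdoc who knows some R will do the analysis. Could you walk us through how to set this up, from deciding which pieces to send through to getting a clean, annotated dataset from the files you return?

I would pilot two expendable pieces, one gritty and one treated, then run the rest in batches mixing treated and untreated, keeping two libraries for repeats. Have pathology review the matching slides for viable tumor, since necrosis matters more than storage time. Check RNA from a frozen shaving (ideally RIN 7 or above), then send 30 to 50 mg on dry ice, without thawing or decalcifying.

For isolation, chop in cold detergent buffer with RNase inhibitor, let grit settle, filter at 40 µm and clear debris through a sucrose cushion. Count with a fluorescent stain, targeting 8,000 nuclei per 10x 3' library at 30,000 to 50,000 read pairs each. If the pilot disappoints, switch the whole cohort to probe-based Flex, using paraffin blocks only if they were not acid-decalcified.

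Request FASTQs and both raw and filtered Cell Ranger matrices, with introns included. Run SoupX and scDblFinder per sample, then Seurat, avoiding fixed upper count limits that discard RNA-rich tumor nuclei. The usual 5% mitochondrial cutoff may remove tumor that was dying in the patient, biasing your treated group. Start near 50%, keep high-mitochondrial clusters supported by adequate counts, clear lineages and cleaved caspase-3 staining in the blocks, and compare results with and without them. Identify tumor with inferCNV, since osteoblasts and fibroblasts share its markers, and separate macrophages (CD163, MRC1) from osteoclasts (CTSK, ACP5).

Inspect unintegrated data first, since integration can erase real patient differences, even in macrophages. Integrate immune and stromal cells with Harmony if they separate by batch, but find tumor programs per patient. Compare expression with pseudobulk edgeR and proportions with propeller. Seven versus five patients will reveal only large effects, so confirm macrophage findings by staining the blocks.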